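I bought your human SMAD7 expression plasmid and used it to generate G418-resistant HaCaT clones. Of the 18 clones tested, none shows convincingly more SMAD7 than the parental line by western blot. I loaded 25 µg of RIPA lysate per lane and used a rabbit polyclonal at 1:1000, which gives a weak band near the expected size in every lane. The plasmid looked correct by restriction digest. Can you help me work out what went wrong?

My first suspicion is the detection, so please keep the clones for now. SMAD7 is scarce and short-lived, and antibodies against it often give nonspecific bands, so your weak band may not be SMAD7.

The quickest check is to transfect HEK293T cells with the plasmid or empty vector, using about 2 µg per six-well well, and blot at 24 to 48 hours beside your clones. Look for a strong new band around 45 to 50 kDa, using an anti-tag antibody too if your version is tagged. Meanwhile, run SMAD7 qPCR on the clones with coding-region primers, DNase treatment and no-RT controls.

If the 293T cells show no new band despite good transfection, try another antibody and sequence the plasmid, since a digest misses small mutations. Send us the lot number and results if anything disagrees with the map.

If the control works and the clones have raised mRNA, rapid turnover is the likely cause. Treat with 10 µM MG132 for four hours, lyse with fresh inhibitors and load 50 µg, treating parental cells identically. Feedback may also hide an increase, since SMAD7 inhibits the signaling that drives its own gene. To check, look for reduced endogenous mRNA with primers in a UTR absent from the plasmid. Either way, test function by giving 2 ng/mL TGF-β1 for an hour after overnight serum starvation and blotting for phospho-SMAD2. A clearly blunted response marks a useful clone even when total SMAD7 is no higher than parental.

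If the control works but clone mRNA is at parental levels, the cassette was probably silenced or broken during integration, both of which can leave G418 resistance intact. Check that your G418 dose kills all parental cells within about two weeks, then repeat with plasmid linearized in the backbone and screen early by qPCR. If expression fades again, a doxycycline-inducible lentiviral pool is the best fallback, as it avoids selection against sustained SMAD7 and the poor transfection efficiency of HaCaT.

When comparing clones, match their density and time since feeding, because TGF-β in serum induces endogenous SMAD7 and can obscure a modest increase.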